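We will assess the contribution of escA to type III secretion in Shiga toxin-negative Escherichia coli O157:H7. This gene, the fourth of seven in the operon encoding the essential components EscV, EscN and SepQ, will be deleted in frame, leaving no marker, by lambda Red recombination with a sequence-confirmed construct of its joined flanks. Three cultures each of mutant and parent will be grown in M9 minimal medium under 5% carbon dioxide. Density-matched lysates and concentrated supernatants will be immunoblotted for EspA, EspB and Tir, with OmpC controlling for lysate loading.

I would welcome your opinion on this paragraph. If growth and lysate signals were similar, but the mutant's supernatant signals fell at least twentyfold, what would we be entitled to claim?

The main thing to weigh is whether the deletion disturbs its neighbours, since losing an essential apparatus component would give the same phenotype. An unmarked, in-frame deletion introduces neither a terminator nor a premature stop, so it removes the usual causes of polarity. Also, escV and escN lie upstream. The remaining possibility is that you remove an overlapping start codon or ribosome-binding site, or otherwise reduce expression of downstream genes such as sepQ. To account for a twentyfold defect, that disturbance would have to be severe, which is unlikely if you retain the terminal codons and any overlaps. Check this in the design and sequence the final chromosomal junction.

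The other question is whether the supernatant signal really measures secretion. OmpC controls lysate loading but says nothing about supernatant recovery or lysis. However, the parent would have to lyse far more than the mutant, or recovery would have to differ twentyfold consistently across cultures, to create your result. Neither is plausible with similar growth and parallel processing. Similar lysate signals also argue against a failure to make the proteins. You need not see them accumulate in the mutant, because retained substrates can be degraded or their synthesis adjusted.

You would be entitled to claim that deleting escA severely impairs secretion of both the translocon-associated proteins EspA and EspB and the effector Tir under these conditions, without appreciably affecting growth or their cellular levels. The natural reading is that EscA is needed for efficient type III secretion, and restoring secretion with escA supplied in trans would secure that attribution. The data would not establish that secretion is completely abolished, that EscA is a structural part of the apparatus, or at which step it acts. Your paragraph is sound, and complementation is the one addition I would make.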